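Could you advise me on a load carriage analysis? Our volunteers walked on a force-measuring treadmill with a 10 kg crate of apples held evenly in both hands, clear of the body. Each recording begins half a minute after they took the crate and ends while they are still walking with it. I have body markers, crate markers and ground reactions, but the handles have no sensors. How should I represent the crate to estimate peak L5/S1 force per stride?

Mass and acceleration tell you the total force supporting a crate, but not what supplies it. During pickup and placement, a surface supplies some. Assigning it all to the hands then makes the first and last quarters of handling unreliable, tending to inflate spinal peaks by as much as about 25% and pull them towards those events. Such peaks need checking against measured hand forces or the maximum pelvis residual, since averages can mask the error.

Your recordings begin and end in mid-carry, so the hands supply all the support and the standard calculation is appropriate.

1. Obtain the crate's acceleration, a, from its markers.
2. Apply F = −(m/2)(a − g) to each hand, with m = 10 kg and g the gravity vector. At zero acceleration, that is about 49 N downwards.
3. Run the model with your ground reactions and extract each stride's peak.

Experience varies among labs, so confirm as routine that the peak and root-mean-square vertical pelvis residuals are below 5% of the corresponding net external force values. You can proceed without handle sensors.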